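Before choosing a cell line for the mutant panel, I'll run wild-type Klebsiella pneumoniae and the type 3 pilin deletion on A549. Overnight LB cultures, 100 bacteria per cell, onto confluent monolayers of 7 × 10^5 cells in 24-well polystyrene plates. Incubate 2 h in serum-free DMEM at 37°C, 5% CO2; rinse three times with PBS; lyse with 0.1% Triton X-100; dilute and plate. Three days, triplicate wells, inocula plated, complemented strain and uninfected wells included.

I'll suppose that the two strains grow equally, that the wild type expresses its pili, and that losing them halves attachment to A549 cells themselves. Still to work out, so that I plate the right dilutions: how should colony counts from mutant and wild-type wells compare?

Type 3 pili also bind polystyrene, so plastic-bound bacteria could inflate the wild-type count. That would need substantial exposed plastic, but confluent cells cover the floor, where these nonmotile bacteria settle. Two hours allows little biofilm on the walls, and the rinses remove loose bacteria, so the contribution should be minor.

Mutant wells should give about half the wild-type colonies after normalising to inoculum, with the complemented strain near wild type and uninfected wells blank. Each well receives 7 × 10^7 bacteria. Guessing roughly 1–10% recovery, wild type yields 7 × 10^5 to 7 × 10^6 CFU. From 1 mL of lysate, I'll plate 100 µL of the 10^-2 to 10^-4 dilutions for all strains.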